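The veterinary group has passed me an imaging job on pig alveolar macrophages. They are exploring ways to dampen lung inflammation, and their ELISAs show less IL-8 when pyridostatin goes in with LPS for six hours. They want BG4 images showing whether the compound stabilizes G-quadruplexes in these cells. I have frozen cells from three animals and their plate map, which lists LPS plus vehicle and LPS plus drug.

I need wells without LPS before this map can answer their question. In mouse macrophages, LPS given alongside or ahead of pyridostatin can abolish the BG4 increase, although co-treatment still lowers cytokines. That knowledge comes from one immortalized line, so I cannot assume that pig cells match it. I will pilot vehicle, drug alone, LPS alone and both together.

I'll first check their dose for viability with LPS, which can make the drug more toxic. I'll keep their six-hour exposure, but add γH2A.X staining because I cannot assume an absence of DNA damage beyond four hours.

For each animal, I'll measure BG4 per nucleus and divide the drug-only mean by the vehicle mean. That is the deciding number, and three ratios above one would support stabilization. The LPS pair will show whether the increase disappears in pig cells too, and a flat result there would not overturn a positive one in resting cells. My report will leave open whether quadruplexes cause the IL-8 decrease.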